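How do you know that you have disabled only one thing? In fly motor neurons, sustained RNA interference against one release gene can also deplete its partners, perhaps because their expression is coupled. Confirming loss of the target won't reveal this. Wherever functions are interdependent, whatever should have survived needs its own measurement.

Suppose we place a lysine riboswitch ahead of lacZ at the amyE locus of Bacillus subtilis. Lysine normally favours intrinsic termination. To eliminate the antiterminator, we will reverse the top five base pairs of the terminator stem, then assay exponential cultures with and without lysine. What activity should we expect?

The terminator depends on the very bases being changed, so, like the fly gene's partners, it may suffer alongside the target. The link here is shared sequence, which makes a smaller edit the natural way to separate them. Expect low activity only if termination survives. Otherwise activity may stay high, falsely arguing against the antiterminator.

For this switch that is only a suspicion. In one purine switch, however, four loop-end reversals damage termination, for no established reason, although pairing, GC content and U-tract are retained. Proceed as follows.

1. Reverse one additional pair per construct, making a series from each end of the overlap.
2. Duplicate every construct and wild type without the aptamer and upstream antiterminator strand.
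3. Exclude mutants whose shortened reporters leak appreciably more than wild type.
4. Among the rest, use the smallest that keep the whole switch off in both media.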